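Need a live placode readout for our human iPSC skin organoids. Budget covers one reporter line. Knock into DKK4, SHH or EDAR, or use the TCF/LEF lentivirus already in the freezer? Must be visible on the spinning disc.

I'd knock into SHH. It should give the clearest spots against negative surrounding epidermis, and it stays on as placodes grow into germs and pegs. The tradeoff is that it comes on slightly after the first patterning events.

Use a bright nuclear reporter, such as H2B-tdTomato or H2B-mScarlet, since red avoids much of the organoid autofluorescence and concentrating the signal helps with modest expression. I'd insert it with an IRES after the stop codon in one allele. A 2A design is usually brighter, but leaves extra residues on the domain that processes SHH, and human development is sensitive to SHH dosage. Sequence the untargeted allele, check the karyotype, and keep two or three clones. H2B reporters persist, so they show onset much better than shutoff.

EDAR is the better choice if you need the earliest patterning, though expect a dimmer signal with some surrounding basal expression. DKK4 is excellent in mouse but essentially undetectable in placodes of uncultured human fetal skin, so your only line could be dark. Culture and especially WNT stimulation can induce it in explants, so organoids may differ, but I'd need to see it there first. The TCF/LEF virus is useful for a cheap imaging pilot, but it also reports WNT activity in dermis and neural tissue, and is prone to silencing over long differentiations.

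Before ordering, run RNAscope or HCR for SHH, EDAR and DKK4 on your own organoids, grown without extra WNT agonists, at roughly days 50, 60 and 70, and switch if another is clearly stronger and placode restricted. This also confirms that your parental line makes follicles. Once you have SHH clones, a week or two of floor plate differentiation will show whether the reporter lights up, without waiting months for skin.

On the spinning disc, hold the organoid against a glass bottom in a little Matrigel and use a 20x to 30x water or silicone objective, starting with stacks every 30 to 60 minutes. Expect useful signal through only about 50 to 100 µm. The dermis faces outwards, so pick thinly covered regions, or open the cyst and culture it flat.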